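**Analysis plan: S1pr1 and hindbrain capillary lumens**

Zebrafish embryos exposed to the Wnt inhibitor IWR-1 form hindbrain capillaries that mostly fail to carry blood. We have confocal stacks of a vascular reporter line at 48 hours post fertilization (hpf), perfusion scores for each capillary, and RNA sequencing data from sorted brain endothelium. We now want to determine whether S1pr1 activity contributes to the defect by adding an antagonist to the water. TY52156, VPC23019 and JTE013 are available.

Use 100 µM TY52156 to block S1pr1, once it has been shown to rescue only that receptor's overexpression phenotype in our embryos.

Mammalian labels would point us to VPC23019, an S1PR1 and S1PR3 antagonist. At 50 µM in zebrafish, however, it appears to block S1pr1, S1pr2, S1pr3a and S1pr5a, so it will represent broad blockade. TY52156, although sold for S1PR3, acts selectively on S1pr1 among these four. JTE013 at 50 µM is not expected to rescue S1pr2 overexpression and cannot serve to exclude that receptor.

1. We will confirm receptor expression in our sequencing data, expecting mainly s1pr1 and s1pr5a.
2. We will inject separate groups at the one-cell stage with mRNA for s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg), adjusting until each phenotype is reproducible.
3. Each group will be divided among the three antagonists and vehicle from 5.5 to 24 hpf.
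4. We will compare affected fractions and accept a drug and dose only if rescue is confined to the s1pr1 group. Lower doses may work but must pass the same test, since dilution cannot be assumed to restore mammalian selectivity.
5. From 29 to 48 hpf, embryos will receive vehicle, antagonist, 20 µM IWR-1, or both drugs. Wnt inhibition should leave roughly a quarter of capillaries perfused, and an active antagonist should rescue lumen formation. Normal vessels with antagonist alone will not count as drug failure. Treatment will end at 48 hpf, because VPC23019 causes brain bleeding when given from 48 to 72 hpf.
6. We will confirm the result by transient CRISPR knockout of s1pr1, expecting partial rescue.

The drug assignments rest on limited phenotypic evidence without binding measurements. We will claim selectivity only among the receptors we test, and only in zebrafish.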